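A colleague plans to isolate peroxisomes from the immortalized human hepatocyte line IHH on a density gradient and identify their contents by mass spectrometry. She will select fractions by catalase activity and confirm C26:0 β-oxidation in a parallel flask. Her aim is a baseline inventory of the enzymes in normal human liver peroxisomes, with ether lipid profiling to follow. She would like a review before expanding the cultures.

Both quality checks could pass with a whole class of enzymes missing. IHH cells can lack PEX7, the receptor for proteins with peroxisomal targeting signal 2 (PTS2). Thiolase import, plasmalogen synthesis and phytanic acid α-oxidation then suffer, while catalase import and C26:0 oxidation continue. How far this extends beyond a single IHH-A5 stock is unknown.

She should first stain her cells and HepG2 for peroxisomal thiolase and catalase. Two punctate patterns suggest intact import. Diffuse thiolase beside punctate catalase calls for building the inventory from HepG2. For ether lipids, she needs control fibroblasts as the normal reference and a plasmalogen measurement in either liver line, because HepG2 can be nearly devoid of them too.

Would supplying PEX7 cDNA be sure to repair an affected stock? No. Restored import rests on an unquantified observation, and neither its persistence nor metabolic recovery is established. She would need to see co-transfected PTS2-GFP form puncta after three days, then measure α-oxidation and plasmalogens.

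She should stain before scaling up, and fractionate HepG2 if only thiolase is diffuse.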